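Dear student,

A strong change in one part fades when it is combined with parts that behave otherwise. In yeast two-hybrid assays, a real protein interaction sometimes switches on the reporter in only a small minority of colonies. Nobody knows why, but pooling the colonies makes clear positives look doubtful.

Likewise, the upper end of an inner-ear hair cell keeps glowing with calcium dye after calcium drops, probably because dye is caught in organelles. Measure the entire cell and the drop looks slight. Now consider your proposal.

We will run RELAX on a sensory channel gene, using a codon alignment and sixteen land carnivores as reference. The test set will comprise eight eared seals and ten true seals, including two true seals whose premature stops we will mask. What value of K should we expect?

You too are merging groups that may differ, so a local change could be swamped. The stops suggest that true seals are your responding colonies, while eared seals may be your stubbornly bright zone. Relaxation gives K below 1, but pooling could pull it toward 1. If eared seals have intensified selection, they could even carry it significantly above 1 while true seals are significantly relaxed.

Don't interpret that number until you have tested each family. Unlike colonies, single species often carry too little signal, so use whole families with their internal branches. Keep the same explicit land reference, leave the other family unlabelled, and correct for multiple tests. Should the directions disagree, report both in place of a pinniped-wide verdict.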